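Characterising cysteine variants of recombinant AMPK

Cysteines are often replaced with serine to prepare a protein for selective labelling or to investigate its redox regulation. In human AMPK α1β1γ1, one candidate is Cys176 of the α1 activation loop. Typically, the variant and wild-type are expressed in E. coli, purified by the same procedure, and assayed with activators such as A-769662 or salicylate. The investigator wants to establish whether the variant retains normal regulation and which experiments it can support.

Identical preparation does not give these proteins identical phosphorylation. Neither acquires α-Thr172 phosphate in bacteria, but wild-type autophosphorylates β1-Ser108 on somewhat over half its molecules. C176S leaves that site without detectable phosphate, although the enzyme remains functional. Because pSer108 stabilises the drug pocket, untreated mutant should respond poorly to either drug alone and can be mistaken for misfolded protein.

1. Confirm the position. Cys176 is two residues beyond the threonine conventionally numbered 172.
2. Blot equal amounts of both untreated proteins for total α1, total β1, pThr172 and pSer108, with CaMKK2-treated wild-type as a positive control. Expect equal subunit levels, no pThr172, and pSer108 in wild-type alone.
3. Test function with A-769662 and AMP together, which should activate unphosphorylated C176S synergistically. Following CaMKK2 treatment, each should work separately.
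4. Equalise phosphorylation before any comparison. This step has the greatest effect on the conclusion. Either dephosphorylate both proteins or incubate both with CaMKK2 and MgATP, which phosphorylates Thr172 and permits Ser108 autophosphorylation. Follow both sites to a plateau. Where possible, confirm occupancy by mass spectrometry, since the substitution could alter pThr172 antibody binding.
5. To examine Ser108 independently, use C176S as starting material that needs no phosphatase. Add ULK1 and MgATP, initially for 30 minutes, and verify that pSer108 appears without pThr172. Look for greater activation by 20 μM A-769662 or 10 mM salicylate than in a sample without ULK1. Include an S108A control, because ULK1 modifies other AMPK sites too. Kinase-dead α1-D141A also lacks autophosphorylation but cannot report activation.

The evidence for this behaviour is narrow, and its mechanism is untested. Measure your own wild-type occupancy, which may vary with culture conditions. Do not assume that other cysteines, substitutions or isoforms behave alike, and do not expect ULK1 to phosphorylate Ser108 in β2 complexes. The difference is unlikely to arise where upstream kinases phosphorylate Thr172 during expression.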